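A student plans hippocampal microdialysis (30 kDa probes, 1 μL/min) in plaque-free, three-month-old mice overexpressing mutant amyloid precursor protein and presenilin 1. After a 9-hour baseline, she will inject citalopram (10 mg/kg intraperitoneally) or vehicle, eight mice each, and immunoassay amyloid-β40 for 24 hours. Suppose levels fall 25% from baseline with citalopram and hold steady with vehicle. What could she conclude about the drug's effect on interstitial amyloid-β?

Let's imagine the conclusion proved wrong despite a flat vehicle trace, and work backwards. The vehicle group covers injection stress, time of day and gradual probe fouling, so we need something that it cannot reveal.

One candidate is the model itself, since both groups overexpress mutant precursor protein and presenilin. Could abnormal processing create the response? The transgenes raise production and shift the mix of peptides, but amyloid-β still comes from β- and γ-secretase cleavage, regulated by neuronal activity and receptor signalling. For the response to be peculiar to these mice, the transgenes would have to create a sensitivity to serotonin signalling that normal neurons lack, and we have no particular reason to expect that. They could alter its size, but a fall in these animals would still be a real fall. With no plaques, we also avoid deposits buffering the soluble pool.

The other candidate is the measurement. We collect only a fraction of the interstitial peptide at 1 µL/min, and expressing results against baseline cancels that fraction only if it stays constant. Citalopram would have to cut recovery or immunoassay signal by a quarter. Yet the membrane and flow rate are unchanged, and such a loss through the tissue would need a substantial, sustained change in extracellular diffusion, which is unlikely with this drug. The traces of citalopram reaching the dialysate are equally unlikely to disrupt antibody binding.

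We can therefore take the result at face value. She could conclude that a single 10 mg/kg dose of citalopram lowers soluble amyloid-β40 in hippocampal interstitial fluid by about 25%, relative to vehicle, in these young transgenic mice. Whether that reflects reduced production or faster clearance, and whether it extends to amyloid-β42, plaque formation or people, would take further experiments.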